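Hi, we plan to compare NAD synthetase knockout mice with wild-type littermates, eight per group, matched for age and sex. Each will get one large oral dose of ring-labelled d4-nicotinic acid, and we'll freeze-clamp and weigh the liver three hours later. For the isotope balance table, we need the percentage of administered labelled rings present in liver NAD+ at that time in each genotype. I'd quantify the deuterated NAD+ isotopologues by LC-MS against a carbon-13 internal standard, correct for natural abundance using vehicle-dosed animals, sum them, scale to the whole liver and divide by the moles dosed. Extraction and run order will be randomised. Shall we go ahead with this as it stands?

The required quantity is the moles of liver NAD+ carrying an administered ring, divided by the moles dosed. Each NAD+ contains one pyridine ring, so the calculation holds provided that those rings remain recognisable and are measured accurately.

The fastest process affecting the label is redox cycling. The dose carries deuterium at ring positions 2, 4, 5 and 6, and dehydrogenases add and remove hydride at position 4 many times in three hours. Much of the d4-NAD+ will therefore become d3. Counting d4 alone would badly underestimate incorporation, but the other three deuteriums stay in place, and summing the isotopologues counts each ring once whichever form it takes.

Natural abundance is a smaller effect. Unlabelled NAD+ gives an M+3 signal of roughly 1% of its main peak, which could matter in knockouts with little incorporation, but the vehicle animals supply that correction. The same isotope pattern accounts for spillover among the labelled species and into a nearby internal standard. The carbon-13 standard, added at extraction as usual, covers recovery and ion suppression. Knockouts may accumulate labelled NAAD, only one mass unit heavier than the corresponding NAD+, but its additional acidic group allows routine chromatographic separation.

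A large dose will partly be excreted or converted to other metabolites, and some rings may return to the liver as nicotinamide. None of this biases the result, because the table asks what fraction is in liver NAD+ at three hours, by any route. Rings in NADH or NADP likewise belong in other entries. Freeze-clamping limits the redox shifts that begin within seconds of ischaemia, weighing accounts for differences in liver size, and randomisation keeps analytical drift from tracking genotype.

None of these effects poses an appreciable risk to the stated percentage, and the experiment should go ahead as it stands.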